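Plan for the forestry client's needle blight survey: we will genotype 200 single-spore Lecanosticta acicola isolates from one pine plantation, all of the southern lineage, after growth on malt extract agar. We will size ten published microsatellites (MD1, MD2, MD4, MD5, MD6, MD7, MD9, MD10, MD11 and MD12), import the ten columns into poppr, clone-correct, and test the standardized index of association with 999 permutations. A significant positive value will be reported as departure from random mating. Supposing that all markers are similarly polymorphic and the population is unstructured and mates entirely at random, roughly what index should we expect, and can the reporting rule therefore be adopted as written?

The standardized index has an expectation near zero under random mating provided that the columns represent independently recombining loci. Permutation shuffles each column separately, so it treats physical linkage as a departure just as it does clonality.

Single-spore isolation of this haploid fungus should prevent mixed genotypes, and brief growth on malt extract agar should contribute neither competing alleles nor appreciable mutation. Clone correction removes repeated conidial genotypes, with little distortion when ten markers resolve individuals well. Lineage mixing and spatial structure are excluded by the premises.

The markers also carry genomic positions, and ten names do not guarantee ten independent sites. Separate primer pairs can target adjacent repeats in one stretch of DNA while giving different, perfectly plausible allele sizes. MD6 and MD10 are the particular concern, as their primer sites may overlap, although the supplied information does not establish this. Such close neighbours would scarcely ever recombine and could remain strongly associated in a freely mating population. Neither poppr nor clone correction would recognize the redundancy.

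With similar marker variances, the standardized index is approximately the mean correlation of isolate distances over all locus pairs. Ten columns give 45 pairs. One fully redundant pair and 44 independent pairs therefore give 1/45, or about 0.022, with a smaller value if mutation has weakened the association. With close to 200 distinct genotypes, the permutation distribution can have a standard deviation of only a few thousandths. That single pair could thus produce significance and a mistaken report to the client.

Expect up to about 0.02 rather than zero, and do not adopt the rule as written. The arithmetic is firm, while tight linkage of MD6 and MD10 is a likely but unverified risk. Locate all ten primer pairs on the L. acicola genome and retain one marker from each overlapping or tightly linked set before clone correction and testing.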